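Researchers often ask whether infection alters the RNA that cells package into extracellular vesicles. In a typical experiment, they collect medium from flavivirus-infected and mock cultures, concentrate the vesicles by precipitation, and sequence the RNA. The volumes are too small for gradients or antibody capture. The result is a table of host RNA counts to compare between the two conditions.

**1. Where do the counts come from?**

They come from everything in the pellet. Infected cells shed both virions and vesicles, and polymer or ultracentrifugation collects the two together. Only the infected libraries therefore gain viral genomes and, potentially, host RNA travelling with virions. Software cannot tell which particle supplied a host read.

**2. How can the virion contribution be removed?**

Exploit the greater heat stability of vesicles. Clarify both conditions (5,000 × g, 1 hour, 4°C), add 1 U/mL RNase A, and incubate without detergent (56°C, 1 hour). Centrifuge again (3,000 × g, 15 minutes, 4°C), precipitate the supernatant, and lyse the drained pellet in strong denaturant. Heat exposes virion RNA and the nuclease degrades it, so neither is sufficient alone.

**3. What needs checking beforehand?**

The evidence is narrow, so confirm that treatment turns a positive pellet negative by both plaque assay and viral RT-PCR. Look for intact vesicles as well, and measure several host RNAs in mock medium with and without treatment, because some cargo may be lost.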